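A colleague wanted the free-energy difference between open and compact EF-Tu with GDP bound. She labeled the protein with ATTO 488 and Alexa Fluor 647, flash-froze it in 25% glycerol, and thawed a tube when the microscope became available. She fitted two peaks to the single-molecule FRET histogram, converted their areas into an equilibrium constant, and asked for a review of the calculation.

Most people would first check the fit, but a good fit cannot show that the upper peak is all compact protein. Thawed, labeled EF-Tu can unpredictably acquire a population at efficiency 0.9–1, despite glycerol and flash-freezing. A spurious fraction f makes the true compact fraction p appear as f + (1 − f)p. If f were 0.10 and p were 0.10, she would read 0.19, roughly doubling her equilibrium constant.

She should label a fresh batch, keep it dark on ice, and measure it promptly without freezing. After incubating 0.5–1 µM protein with 10 mM GDP for two hours at 37 °C, she should dilute to 50–100 pM with 1 mM GDP and 0.1 mg/mL BSA. Three measurements spanning two purifications can then support ΔG = −RT ln[p/(1 − p)] for closing.

The artifact's frequency and size are not established. Her earlier histogram is usable only if its share of doubly labeled molecules above 0.9 matches the fresh replicates within their scatter. Deleting those bursts would also discard real compact molecules.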